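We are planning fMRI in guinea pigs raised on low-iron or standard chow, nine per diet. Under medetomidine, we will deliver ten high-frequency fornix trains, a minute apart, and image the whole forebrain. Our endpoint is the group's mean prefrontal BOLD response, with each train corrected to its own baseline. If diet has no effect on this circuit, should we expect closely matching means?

That expectation rests on a uniform stimulus producing one sort of responder. When it produces two, small groups seldom draw equal numbers of each, and their means can differ with no treatment effect at all. The sign that distinguishes them may lie outside the region being measured.

For rats, the sign is in the hippocampus. The first fimbria/fornix response is prolonged in about half, probably reflecting afterdischarges, and these animals still respond differently many trains later, even after baseline correction. Their prefrontal activation can be weaker. This rests on limited evidence and may not carry over to guinea pigs. If it does, a chance surplus of such animals on low iron could resemble a prefrontal deficit.

Extract the hippocampal traces as well, preserving slow signal changes, and ask a colleague who doesn't know the diets to time recovery from the first train. Should two clusters appear, classify the sessions before averaging and transfer those labels to the prefrontal data. Otherwise, leave them together. Check that trains five to ten are stable in this species, average them per animal, and compare diets within a class. Since iron status could influence the class an animal enters, give the numbers in each and the all-animal comparison too.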